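Forty-eight phage clones, picked after three rounds of selection for sugar binding, may include no binder even though the library contains some. Each round enriches them only modestly, possibly because they bind weakly and multiply slowly. Whenever a process is gradual, a customary stopping point can arrive before there is anything to see.

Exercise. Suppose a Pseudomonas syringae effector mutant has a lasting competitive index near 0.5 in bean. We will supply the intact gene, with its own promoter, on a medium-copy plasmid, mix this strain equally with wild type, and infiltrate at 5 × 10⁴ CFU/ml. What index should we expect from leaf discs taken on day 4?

Solution. Answering "1" assumes that correction shows as promptly as the fault, but a slower correction would still read as none. Days in the leaf stand for rounds of selection, and rescue for the unseen binder, although the mechanisms differ. The index may well remain near 0.5 with a perfectly useful construct.

The length of the wait cannot be deduced. Limited experience in bean indicates that plasmid rescue can be absent on day 4, absent or partial on day 7, and apparently complete on day 14. Inoculate plants for all three dates and make day 14 decisive. Sample the uncomplemented mutant alongside, and compare log indices with confidence intervals, since noisy data can also be indistinguishable from wild type.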